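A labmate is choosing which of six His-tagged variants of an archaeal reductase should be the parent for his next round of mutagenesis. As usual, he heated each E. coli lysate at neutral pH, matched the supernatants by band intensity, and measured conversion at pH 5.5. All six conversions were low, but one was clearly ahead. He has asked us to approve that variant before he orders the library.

Most people would pick the highest conversion, since the bands matched. However, those bands were measured before acidification, and heat-enriched enzyme can largely precipitate at pH 5.5. His winner may simply have lost the least protein. The evidence for this effect is thin, so he should incubate each variant under assay conditions, spin it, and compare pellet and supernatant on a gel. If there are losses, he should purify unheated lysates on cobalt resin, elute at pH 7.4, acidify only during reaction assembly, and recheck solubility before ranking again.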